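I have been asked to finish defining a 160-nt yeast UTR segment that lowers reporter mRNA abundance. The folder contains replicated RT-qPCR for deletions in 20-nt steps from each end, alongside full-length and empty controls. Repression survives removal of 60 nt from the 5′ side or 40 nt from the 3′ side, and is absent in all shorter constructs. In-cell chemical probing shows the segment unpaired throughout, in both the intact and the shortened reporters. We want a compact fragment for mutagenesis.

The most important step is to check the endpoints against the structure before believing any failure. A cut can leave part of a dispensable fold that mispairs with the core, so several constructs in a row may fail even though a deeper cut would work. Here, probing shows no fold to break and no new pairing in the shortened RNAs. That cause is absent, and I will read the boundaries in the ordinary way.

The existing 20-nt spacing is reasonable, and both series already continue beyond their first failures. I need no extra constructs to look for recovery.

I will calculate retained activity as (construct − no element)/(full length − no element) and choose a cutoff from the scatter of the controls. For an active repressor, both differences are negative, so full activity still equals one. The shortest reproducibly active member of each series sets its boundary, with the longer active neighbors as support. That gives positions 61–120.

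Next I will build that 60-nt fragment, since the two ends have only been removed separately and could be covering for each other. I also need to confirm that it uses the original pathway. Disabling the decay route used by the full segment should relieve repression by both versions, measured against the empty reporter under the same conditions.

Once that holds, I can mutate inside the core. Each internal deletion will be compared with a scrambled replacement of equal length, and with versions that restore the missing length at either end. Rescue would point to a need for length or spacing, rather than for those particular bases.

Finally, I will put the core and the full segment at a second position in the reporter. If only the full segment works there, anyone moving the element should keep its flanks. Today I will order primers for positions 61–120.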